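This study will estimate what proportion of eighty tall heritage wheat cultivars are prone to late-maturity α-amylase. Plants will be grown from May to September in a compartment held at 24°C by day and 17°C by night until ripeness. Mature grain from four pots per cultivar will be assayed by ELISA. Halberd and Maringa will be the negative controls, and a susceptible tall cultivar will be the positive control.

The classification threshold will be calculated from Halberd and Maringa by the laboratory's normal rule.

We considered whether the season makes these controls unsuitable. Both can become positive when summer growth is interrupted by a cool shock, which raises the threshold and can conceal susceptible entries. That outcome is inconsistent across laboratories and calls for a local comparison of treated and untreated controls wherever such a shock is used. The present temperature program runs unchanged to ripeness, so the concern does not apply. Without a shock, the resistant tall standards remain low and susceptible tall cultivars express the enzyme spontaneously, giving the contrast this study needs.

Sprouted grain will be excluded before milling. Absorbances will be corrected for plate blanks, and the positive control will be used to confirm detection. Pots will be treated as replicates and averaged within cultivar. Each cultivar whose mean exceeds the threshold will be classed as prone, and we will report the proportion so classed with a 95% confidence interval.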